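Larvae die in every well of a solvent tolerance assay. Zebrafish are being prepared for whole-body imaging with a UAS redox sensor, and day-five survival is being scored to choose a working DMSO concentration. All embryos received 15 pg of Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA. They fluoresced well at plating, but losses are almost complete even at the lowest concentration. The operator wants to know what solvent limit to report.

A limit reported now would blame DMSO for deaths probably caused by the driver. Integrated, ubiquitous Gal4-VPR is almost uniformly lethal at this dose. QF-VPR is mostly tolerated, which points to the Gal4 DNA-binding domain. Extra plates will not rescue the assay.

To confirm the cause, raise solvent-free embryos given the full mix, transposase alone, or a frameshifted driver with transposase. Deaths confined to the full mix identify the expressed protein.

To fix it, move every treatment group to QF-VPR and a QUAS sensor. If UAS must stay, test inducible or tissue-specific Gal4. Dose guidance derives from just one laboratory, so titrate 1, 3, 7.5 and 15 pg with transposase, allowing about 100 embryos per condition from three clutches. Tally normal, deformed and dead larvae until day five, and verify that the sensor responds.

Size the repeat by dividing the larvae required by the healthy, sensor-positive fraction of injected embryos, then add spares. If that fraction remains negligible, revise the construct before testing solvent again.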